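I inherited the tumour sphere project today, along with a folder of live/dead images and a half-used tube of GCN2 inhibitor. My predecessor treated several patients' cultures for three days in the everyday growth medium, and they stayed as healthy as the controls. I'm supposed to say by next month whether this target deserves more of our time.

Most people would cut the glutamine to make the cells need GCN2. But dense spheres already run short of nutrients inside, and blocking GCN2 under glutamine starvation kills in some hands and protects in others. That can only be a side experiment.

My first question is whether the everyday medium contains Y-27632, which can wipe out the core death I'd be scoring. If so, I'll form spheres for three days, wash them, and set up drug and vehicle with and without it, checking that removal doesn't itself damage, shrink or loosen them. At 72 hours I'll calculate dead-cell signal for core and rim as integrated density − (object area × mean background). Death above matched vehicle only after removal would mean masking, and I'd confirm apoptosis with cleaved PARP. The evidence is slight and not consistent across labs, so I need to see this myself.

I also need TP53 genotypes and a responsive wild-type control, since mutants may survive regardless. Before accepting any remaining negative, I'll check that this tube still blocks starvation-induced ATF4.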